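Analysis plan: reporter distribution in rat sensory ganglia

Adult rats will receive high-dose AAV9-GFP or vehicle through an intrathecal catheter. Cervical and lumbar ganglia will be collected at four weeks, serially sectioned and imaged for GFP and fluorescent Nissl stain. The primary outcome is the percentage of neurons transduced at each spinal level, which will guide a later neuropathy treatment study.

Nissl-based selection can omit strongly expressing neurons that have lost the stain, and it overlooks neurons replaced by satellite cells. Because the extent in rats is uncertain, both will be assessed. Blinded readers will count Nissl-stained, nucleated neurons (N) and their positives (P), then search GFP for additional positive, nucleated neurons (A), using one vehicle-derived threshold. We will present 100 × P/N alongside the unvalidated correction 100 × (P + A)/(N + A). Adjacent hematoxylin and eosin sections will be graded blind for mononuclear cells and nodules. Results from lesioned levels will refer to surviving neurons.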